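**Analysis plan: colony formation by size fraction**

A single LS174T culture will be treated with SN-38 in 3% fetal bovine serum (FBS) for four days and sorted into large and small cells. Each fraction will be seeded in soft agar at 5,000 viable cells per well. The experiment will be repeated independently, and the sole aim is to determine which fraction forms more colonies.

The natural first choice is to compare the fractions directly, and it is correct here. An untreated control from 10% FBS is needed when claiming that a drug given in low serum improves on parental ability, since anecdote suggests that days in 3% weaken untreated LS174T growth in agar. These fractions share one flask and one serum history, and our aim involves no parental baseline. We will therefore add no arms, and will report the large-to-small colony ratio, paired within each independent sort, with its confidence interval.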